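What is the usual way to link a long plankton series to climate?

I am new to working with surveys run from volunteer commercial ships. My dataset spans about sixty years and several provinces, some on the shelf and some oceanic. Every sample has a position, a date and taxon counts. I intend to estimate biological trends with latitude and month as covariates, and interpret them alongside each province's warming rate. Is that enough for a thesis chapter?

Records like yours accumulate wherever trade happens to take the ships. Companies join and leave, ports change, and the tracks move across temperature gradients far larger than sixty years of warming. Latitude and month terms leave east-west movement uncorrected, so it can enter your results as a trend through time.

The error can be as big as the climate signal or bigger. North Atlantic warming runs at roughly a tenth or two of a degree Celsius per decade, yet you should be prepared for cooling at sampled positions in the North Atlantic Drift and no rise in the sub-Arctic. Shelf samples are likelier to keep pace with their region. Elsewhere, movement into warmer water could inflate the trend.

Test every province this way.

1. Draw two datasets from the same temperature grid, one with all cells and months and one with only those you sampled. Give the latter the binning and weighting of your plankton analysis. If ice or unvisited water covers much of the province, define a smaller region and write about that.

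2. Apply one model to both: temperature = month effect + a × centered latitude + b × year + error.

3. Most importantly, see whether the two values of b agree, given their intervals. Examine monthly means separately. Samples can run a couple of degrees cold and still warm correctly, or reproduce the seasons and latitude gradient while missing the trend.

4. If they conflict, refit separately to the fixed climatology for each sampled cell and month and to the departures from it. Only sampling can give the former a trend, whereas the latter estimates local warming. Chart longitude by year, even if the plankton show no longitudinal pattern, and try the fit on continuously sampled cells.

5. Where conflict remains, present biological trends for the sampled waters only. Attributing them to regional warming needs further evidence, as the communities encountered may have changed too.

Support for these expectations is geographically narrow, and route movement is an unconfirmed explanation, so treat step 4 as exploratory.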